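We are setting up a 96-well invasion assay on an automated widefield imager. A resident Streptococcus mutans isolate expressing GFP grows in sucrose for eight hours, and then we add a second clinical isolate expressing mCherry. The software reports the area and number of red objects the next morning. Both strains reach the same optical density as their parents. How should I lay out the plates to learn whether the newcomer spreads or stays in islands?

Devote the first plates to single strains. An mCherry construct can itself make one isolate form islands while sparing another, and matching optical densities cannot exclude that. How often this happens is unknown.

Build green and red versions of both resident and newcomer. Image all four beside their unlabeled parents in three independent runs, using one spectrally separate counterstain. Discard versions whose coverage or object size consistently differs from the parent's beyond replicate scatter. Run the invasion with a green and red pair that passed, using both color assignments if all four qualify.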